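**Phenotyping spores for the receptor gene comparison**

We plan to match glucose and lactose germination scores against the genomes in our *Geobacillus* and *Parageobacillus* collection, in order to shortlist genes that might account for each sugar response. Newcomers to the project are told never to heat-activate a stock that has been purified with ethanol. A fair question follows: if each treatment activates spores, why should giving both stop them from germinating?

The cause is unsettled. Ethanol may alter the inner membrane or germination proteins so that the germination machinery becomes sensitive to heat. Alternatively, the pair of treatments may deepen dormancy or delay the response.

The effect itself is clear. Ethanol followed by heat activation essentially abolishes glucose and lactose germination in *P. thermoglucosidasius* DSM 2542, *G. thermodenitrificans* DSM 465 and *G. stearothermophilus* ATCC 12980, and activating once works whichever explanation holds. For our other strains, treat the combination as a risk. Every false negative would put a genome in the wrong group and distort the shortlist.

1. Sporulate three cultures per strain in liquid TYE at 55 °C and 250 rpm for four days. Harvesting at one or two days, or growing at 50 or 60 °C, compromises the sugar response of ethanol-purified *Geobacillus*. Seven days impairs its lactose response.
2. Collect the spores at 3345 × g for 20 min at 4 °C, and wash once with water to remove medium.
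3. Hold in 50% ethanol for 1 h at 25 °C. This kills vegetative cells and supplies the activation.
4. Wash four times with water. Tween washes make ethanol activation unreliable.
5. Label the tubes "Activated, do not heat-shock." This matters most, because the next user could otherwise boil them out of habit.
6. Incubate at OD600 0.4–0.6 in 25 mM HEPES, pH 7.4, with 100 mM sugar for 4 h at 55 °C, so that all strains meet identical conditions.
7. Score 100–150 spores per preparation by phase contrast. Both dark and grey spores count, since both have lost brightness.
8. For a nonresponder, test water-washed spores heated at 100 °C for 30 min and iced for 15 min. Review its sporulation and plate it on rich agar, since a failure to respond does not establish death.

Enter only scores from singly activated spores in the gene comparison, and repeat any obtained after both treatments.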